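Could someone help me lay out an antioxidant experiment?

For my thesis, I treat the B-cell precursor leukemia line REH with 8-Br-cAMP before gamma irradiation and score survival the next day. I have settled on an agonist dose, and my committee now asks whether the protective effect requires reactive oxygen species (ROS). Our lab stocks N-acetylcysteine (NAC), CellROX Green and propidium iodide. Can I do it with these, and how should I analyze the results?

Best answer: Yes, go ahead with NAC. It causes trouble in these cells when paired with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, because those mixtures trigger apoptosis by themselves and make protection seem to vanish. You are using 8-Br-cAMP, which does not turn lethal with NAC, so the standard design applies.

1. Plate cells at 4 × 10⁵ per mL in four groups: vehicle, 8-Br-cAMP, NAC and both. Prepare one set for irradiation and a matching set to leave unexposed.
2. Give the NAC groups an hour of pretreatment at a dose your cells tolerate. Neutralize the stock, since NAC is acidic.
3. Add your established dose of agonist, and irradiate 45 minutes afterward. Expect 10 Gy to kill around a third of unprotected REH cells.
4. Measure CellROX Green fluorescence two hours after exposure. Include cells given 25–50 μM hydrogen peroxide for 30 minutes, with and without NAC. Make sure NAC also reduces the signal produced by your actual treatment.
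5. Measure propidium iodide uptake in all eight conditions at 24 hours. As in any two-drug experiment, begin by confirming that the unirradiated combination is about as viable as the single treatments.
6. For each group, calculate K = 1 − (irradiated viability / matched unirradiated viability). Protection without scavenger is K(vehicle) − K(agonist), and protection with scavenger is K(NAC) − K(both).

If NAC shrinks both the ROS signal and the protection, you have support for ROS dependence, which you can confirm with another compatible scavenger. If protection survives a clear fall in ROS, the evidence points against it. If ROS never falls, you have not yet tested the question. Death above the radiation-only level would be a reason to look for toxicity.

Should you change agonists later, check the new pairing in unirradiated cells before relying on it.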